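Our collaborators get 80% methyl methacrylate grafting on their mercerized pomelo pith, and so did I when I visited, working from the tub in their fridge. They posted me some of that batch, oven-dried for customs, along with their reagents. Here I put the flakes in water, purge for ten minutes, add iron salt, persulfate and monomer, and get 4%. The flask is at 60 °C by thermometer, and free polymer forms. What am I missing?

Most likely a long soak, because the oven-drying is almost certainly the difference. The pith in their fridge was presumably still wet and swollen from mercerization. Drying collapses its pores (hornification), and ten minutes in water won't reopen them. Your free polymer shows that initiation works, but the reagents can't get inside the flakes.

Stir the weighed flakes slowly in the reaction water for 24 hours at room temperature, blend briefly if lumps remain, and graft in that same water. That alone may restore most of the yield. If it doesn't, repeat your collaborators' mercerization on the soaked pith. Typical conditions are 17–18% sodium hydroxide for one to two hours at room temperature. Wash to neutral, since leftover alkali precipitates iron, and use the pith wet. Dry a separate portion to get the starting mass, because alkali will dissolve some material.

Also let the wet pith sit with the iron salt for 15–30 minutes before adding monomer and persulfate, so that more radicals form inside it. If the salt is ferrous, make its solution fresh, and keep their ratio of iron to persulfate. Oxygen is an unlikely cause, since free polymer forms and iron/persulfate grafting can tolerate air in a flask with a condenser. Extend the purge to 30 minutes only if well-swollen pith still fails.

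Drying affects some fibers more lastingly than others, so run dry flakes, water-soaked pith and remercerized pith side by side under that procedure. A clear gain with swelling confirms the cause and shows whether water alone is enough. Recovery may be incomplete, so if you stay well short of 80%, mercerize fresh pomelo pith locally and never let it dry, or ask for a wet, chilled shipment if customs allows.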